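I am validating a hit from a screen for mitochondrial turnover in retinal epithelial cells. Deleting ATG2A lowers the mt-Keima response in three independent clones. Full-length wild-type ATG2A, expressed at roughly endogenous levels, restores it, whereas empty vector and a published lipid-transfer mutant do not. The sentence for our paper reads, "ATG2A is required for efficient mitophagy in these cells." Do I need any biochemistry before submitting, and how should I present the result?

The usual approach is to read a requirement straight from knockout and rescue, and its flaw appears when a mutant's failure is used to single out lipid transfer. ATG2A also tethers membranes, and a transfer mutant might be impaired at that too, even when it is expressed and localised properly. A claim about transfer would therefore need evidence that tethering is intact.

Your sentence, however, claims only that the protein is required. Deletion reduces mitophagy, and putting wild type back restores it. That reasoning holds whichever activity the mutant has lost, so you can go ahead without biochemistry or a tethering caveat.

1. Show the blot confirming loss of ATG2A and its re-expression at near-endogenous levels.
2. Plot the mt-Keima response for parental cells and each knockout clone, with the empty-vector and wild-type add-backs beside them. Use the same analysis settings throughout and show the independent experiments.
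3. Include the mutant in that panel, identify it by its substitutions and state that it did not restore the response.

Then submit the sentence as you have written it.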